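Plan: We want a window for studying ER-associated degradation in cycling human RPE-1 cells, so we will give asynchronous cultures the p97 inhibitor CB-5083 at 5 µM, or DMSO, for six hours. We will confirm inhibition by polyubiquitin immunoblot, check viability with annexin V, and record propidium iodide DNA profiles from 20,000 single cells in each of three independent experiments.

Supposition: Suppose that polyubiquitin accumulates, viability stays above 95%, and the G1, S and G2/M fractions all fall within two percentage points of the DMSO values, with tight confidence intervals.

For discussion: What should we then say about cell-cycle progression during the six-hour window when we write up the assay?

A propidium iodide profile tells us where cells are in the cycle, but not whether they are moving. Our DMSO cultures should hold steady fractions because cells continually enter and leave each phase. The treated cultures could hold the same fractions because cells have slowed or stopped throughout the cycle.

The supposed results do exclude some explanations. Polyubiquitin accumulation argues against an inactive drug, high viability makes selective death an unlikely way of balancing the fractions, and tight intervals mean that noise is not hiding a large shift. Nor is six hours too short to show a strong block at one point. With a cycle of roughly twenty hours, about a fifth to a quarter of our starting cells should divide in that time, so a prompt block confined to G2 or mitosis would raise G2/M by much more than two points.

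A broad slowdown would escape us, however, and it is a real risk with this target. Besides extracting proteins from the ER, p97 removes proteins from chromatin during replication and supports mitosis. Inhibiting it also provokes ER stress, which reduces translation and can deplete cyclin D1. At 5 µM, CB-5083 could plausibly delay S-phase entry, DNA synthesis and mitotic entry together. Those cells could remain annexin-negative and keep their starting DNA content. Because we collect 20,000 cells from each sample, we would also miss that the DMSO culture had grown while the treated one had not.

We are sure that these measurements cannot distinguish normal cycling from a general stall. Given what p97 does, we think some slowing is more likely than none, though we cannot estimate how much.

We should write that six hours of CB-5083 caused polyubiquitin accumulation with viability above 95% and no appreciable change in DNA-content distribution, and that progression through the cycle was not measured. Before calling this a window in cycling cells, we should pulse with EdU just before treatment and follow labelled and unlabelled cells by DNA content over the six hours. Only if both advance as they do in DMSO should we say that progression continues normally.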